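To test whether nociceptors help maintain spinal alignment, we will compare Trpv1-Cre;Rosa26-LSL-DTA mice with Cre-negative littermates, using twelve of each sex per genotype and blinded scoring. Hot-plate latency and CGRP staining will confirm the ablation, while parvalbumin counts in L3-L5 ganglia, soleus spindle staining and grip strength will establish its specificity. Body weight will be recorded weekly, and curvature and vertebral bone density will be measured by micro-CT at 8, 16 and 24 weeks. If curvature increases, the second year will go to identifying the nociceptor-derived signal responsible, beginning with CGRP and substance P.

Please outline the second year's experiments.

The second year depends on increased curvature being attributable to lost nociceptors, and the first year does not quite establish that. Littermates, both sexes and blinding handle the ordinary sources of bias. The specificity measures, however, come from the limbs, and the phenotype is in the trunk. Before one region stands in for another, we should ask whether the driver treats them alike. General principles cannot say, but the little experimental evidence there is on this point suggests that Trpv1-Cre does not: it is active before birth in some proprioceptors that serve back muscles. DTA could remove these while leaving soleus spindles intact and lumbar counts nearly unchanged. The extent of that loss and its effect on posture remain uncertain, so both need testing before curvature is credited to nociceptors.

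Spend the first two months comparing mutants and littermates for innervated erector spinae spindles and parvalbumin neurons in T6-T9 ganglia. A deficit there would redirect the year to ablating TRPV1 neurons in adults, confirming that back proprioceptors survive, and seeing whether the spine still bends. Normal counts would justify giving the remaining months to separate CGRP and substance P replacement in mutants and receptor blockade in controls, with blinded micro-CT as the readout.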